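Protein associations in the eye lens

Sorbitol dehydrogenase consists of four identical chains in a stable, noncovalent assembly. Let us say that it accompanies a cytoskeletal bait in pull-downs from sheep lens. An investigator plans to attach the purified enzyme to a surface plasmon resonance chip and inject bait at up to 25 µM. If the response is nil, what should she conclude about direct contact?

She can conclude only that the assembled enzyme shows no binding. The distinction matters for commercial glutathione S-transferase, which on a chip binds truncated prostacyclin synthase only after a short pH pulse takes away half the immobilized signal. Extending this to the lens enzyme is conjecture, but she should check before discarding it.

She amine-couples the enzyme and an unrelated dimer at low density, aiming for one tethered chain apiece. After confirming the negative, she pulses both. A tentative starting condition is 10 mM glycine, pH 3, for 30–60 seconds. The essential reading is the signal left in running buffer, which should be a quarter for the tetramer and half for the dimer. Other values call for adjusted coupling or pulsing.

She then injects bait and an unrelated protein separately, beginning at 0.1–1 µM. Continued absence of binding lowers the hit's priority, while comparable binding in either control indicates stickiness. If only the intended pair gains concentration-dependent binding, she tests a folded monomer produced without acid, and accepts it as a direct partner in vitro if it binds specifically.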